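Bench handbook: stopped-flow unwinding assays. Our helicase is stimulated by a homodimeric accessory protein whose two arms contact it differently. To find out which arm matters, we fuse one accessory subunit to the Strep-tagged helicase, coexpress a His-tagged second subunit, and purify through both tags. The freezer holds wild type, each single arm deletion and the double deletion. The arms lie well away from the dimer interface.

1. Check gels of early and late fractions from the final His column, and use only early, stoichiometric material. Doubly tagged homodimers elute late.
2. Gel-filter cold and assay promptly, because purified complexes can separate again.
3. Most importantly, run every construct through size exclusion with multiangle light scattering at the stopped-flow temperature, in reaction buffer. An arm gripping the helicase may hold the whole assembly together. Deleting the fused arm can therefore release the other subunit, which forms wild-type dimers that may stimulate unwinding and conceal the defect. Look for free dimer and for assemblies near twice the expected mass.
4. Record traces for helicase alone and helicase mixed with unfused dimer. A mutant resembling that mixture may be stimulated from solution.
5. Call an arm dispensable only if its deletion retains activity and remains one species of the correct mass. Rates from unstable preparations, whether fast or slow, describe mixtures.
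6. If free dimer appears, titrate wild-type dimer into the double deletion. Dissociation alone does not prove rescue, and this tests whether it is plausible.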